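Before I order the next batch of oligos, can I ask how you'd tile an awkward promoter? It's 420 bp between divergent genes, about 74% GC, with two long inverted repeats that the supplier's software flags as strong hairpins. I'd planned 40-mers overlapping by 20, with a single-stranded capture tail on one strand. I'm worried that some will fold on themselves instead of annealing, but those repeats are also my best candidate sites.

I'd keep your 40-mers overlapping by 20 for most of the region, which takes 20 tiles, and design the two repeats by hand. A full duplex is normally more stable than its two hairpins, so the main risk is strands becoming trapped as they cool. That matters because a folded strand can still be captured by its tail and give a false negative.

1. Centre an extra tile on each repeat, with about 5 bp of flank on each side, even if that exceeds 40 bp. Your regular spacing only guarantees intact coverage of sites up to about 20 bp.

2. Order tiles containing each arm alone, plus a full-length version with one arm scrambled. These remove the hairpin and test whether binding needs both halves, although a dimer may bind a half-site only weakly.

3. Check each tailed strand for pairing between tail and insert, and move the tail to the other strand if necessary. Have the long repeat oligos PAGE-purified; desalting is fine for the rest.

4. Anneal at 10 to 20 µM, since high concentration favours duplex, with a 20 to 50% excess of the untailed strand. Use 10 mM Tris with 50 to 100 mM NaCl, heat to 95 °C for five minutes and cool at about 1 °C per minute. Avoid snap cooling, and leave out potassium, which stabilises quadruplexes in G-rich strands.

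5. Run the repeat duplexes on a 12% native polyacrylamide gel beside each single strand. You want one main, slower band with no tailed strand left over. Dilute for capture just before use, and don't reheat the dilute stock.

If a repeat still won't anneal, gel-purify the duplex or amplify a 100 to 150 bp fragment around it with one biotinylated primer, using a GC buffer or 1 M betaine. Add those primers to this order, along with a pair spanning all 420 bp, so you can also test whether binding needs both repeats together.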